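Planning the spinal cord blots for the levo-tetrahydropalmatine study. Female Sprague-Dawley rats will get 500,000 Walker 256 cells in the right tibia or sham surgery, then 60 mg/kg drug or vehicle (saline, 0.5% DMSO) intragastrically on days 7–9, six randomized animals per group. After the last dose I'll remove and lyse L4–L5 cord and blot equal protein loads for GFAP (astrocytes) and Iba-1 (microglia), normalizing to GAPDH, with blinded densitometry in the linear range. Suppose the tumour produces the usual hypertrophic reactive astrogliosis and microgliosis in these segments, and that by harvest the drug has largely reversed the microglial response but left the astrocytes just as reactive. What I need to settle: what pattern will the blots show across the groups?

GFAP captures only one aspect of astrocyte activation, so could it misreport the drug's effect? That would matter if the drug changed astrocyte function without changing their structure, or if the reactive state involved little GFAP induction. Here the gliosis is the usual hypertrophic kind, in which GFAP accumulates, and the astrocytes remain equally reactive after treatment. GFAP is a suitable readout for that.

Iba-1 rises as microglia enlarge and multiply, so it should fall when that response has largely reversed. Lysing both sides of L4–L5 will dilute changes concentrated on the right, but does so equally in all groups.

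After normalization to GAPDH, both markers should be at baseline in sham animals, with little or no drug effect expected there. Tumour plus vehicle should show increased GFAP (about 50 kDa) and Iba-1 (about 17 kDa). **Tumour plus drug should show Iba-1 reduced towards sham levels, while GFAP stays elevated at about the tumour plus vehicle level.**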